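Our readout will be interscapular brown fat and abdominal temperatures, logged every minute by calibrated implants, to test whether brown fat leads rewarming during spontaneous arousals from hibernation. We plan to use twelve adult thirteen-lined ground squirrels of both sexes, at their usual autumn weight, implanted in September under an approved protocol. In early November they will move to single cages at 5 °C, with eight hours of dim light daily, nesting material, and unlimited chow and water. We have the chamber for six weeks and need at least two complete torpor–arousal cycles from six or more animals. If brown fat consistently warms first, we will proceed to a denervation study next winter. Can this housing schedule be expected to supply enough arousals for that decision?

The requirement is two complete cycles from at least half of twelve animals within 42 days. Meeting it depends on how soon torpor begins, how long bouts last and whether the arousals are recorded properly.

Thirteen-lined ground squirrels are seasonal hibernators driven by an internal annual rhythm. Adults at normal autumn weight should be ready by early November, and they do not need the weeks of short-day conditioning that a hamster would. September implantation leaves at least a month for healing.

Unlimited food could matter in a species that enters torpor only when short of energy. These squirrels instead fatten, lose their appetite and hibernate with food available. Chow may delay a few individuals, but it should not prevent hibernation. Eight hours of dim light is likewise compatible with torpor, while 5 °C, single housing and nesting material favour it. Both sexes hibernate, and the earlier spring emergence of males falls well after this window.

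For timing, entry can be expected within days to about two weeks. Early-season bouts commonly last several days to ten days, lengthening towards midwinter, and each arousal occupies roughly a day or less. A slow case, with a 14-day delay and two 12-day bouts each followed by a one-day arousal, takes 14 + 2 × 13 = 40 days. A more typical case, with a seven-day delay and seven-day bouts, gives about four cycles. Even if each animal independently had only a 70% chance of completing two cycles, the probability of at least six succeeding would be about 96%.

The remaining issue is whether the two sites can be compared. Rewarming from near 5 °C takes around two hours, and the front of the body is expected to lead the abdomen by many minutes and several degrees. One-minute sampling with calibrated implants should resolve this, since small differences in sensor lag are much shorter than that lead. Warming first would not prove that brown fat drives arousal, but that is what the denervation study would test.

The schedule can therefore be expected to supply enough arousals, probably three or four from most animals, and the study should proceed as planned.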